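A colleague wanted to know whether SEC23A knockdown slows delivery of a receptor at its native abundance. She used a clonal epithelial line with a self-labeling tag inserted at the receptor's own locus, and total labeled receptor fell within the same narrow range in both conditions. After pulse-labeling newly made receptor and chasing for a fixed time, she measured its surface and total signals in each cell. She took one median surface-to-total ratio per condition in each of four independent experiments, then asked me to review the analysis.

Her pooled analysis is appropriate. Pooling becomes misleading when a partial loss of ER export capacity is tested with a cargo whose abundance varies widely, as it does after transient transfection. The many modest expressers then cope, probably through SEC23B, and mask a defect in the heavily loaded minority. Such data need to be reported by expression level.

Here the receptor comes from its own locus in a clonal line, and all cells carry about the same amount. There is no heavily loaded minority to mask. Dividing that narrow range into classes would largely sort cells by measurement noise and leave fewer cells behind each estimate. The load she measured is also exactly the one her question concerns.

I advised her to finish as planned.

1. Confirm SEC23A depletion in each experiment, and check that the images are free of detector saturation.
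2. Include every healthy cell with labeled receptor, even if none has reached its surface.
3. Correct both signals for background, and divide surface by total for each cell.
4. Divide the knockdown median by the control median to obtain one value of R per experiment. The percentage inhibition is 100 × (1 − R).
5. Test the four log R values against zero, and report the estimate with its confidence interval and the individual experiments. Cells from one dish do not count as independent replicates.

An R consistently below one would show reduced delivery at this chase time. An R near one with a tight interval would show that this receptor, at its normal abundance, tolerates the depletion she achieved. Her conclusion should stay specific to that receptor and those conditions, and she needs no further analysis to support it.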